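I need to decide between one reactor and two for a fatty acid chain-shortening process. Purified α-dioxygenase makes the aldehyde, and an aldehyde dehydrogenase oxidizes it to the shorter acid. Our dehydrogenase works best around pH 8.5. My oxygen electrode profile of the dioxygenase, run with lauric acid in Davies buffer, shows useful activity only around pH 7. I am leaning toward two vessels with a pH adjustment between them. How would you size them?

Hold off on sizing, because one vessel may be enough. Davies buffer includes phosphate, a poor medium for some purified α-dioxygenases. The mixture can cut rates by around an order of magnitude and make a broad plateau look like a spike. Both your apparent pH conflict and your enzyme requirement could be artifacts.

First, run the deciding experiment. Measure replicate initial rates at pH 7 and 8.5 in 0.1 M Tris–HCl alongside Davies buffer, holding temperature, lauric acid and detergent constant. Knowledge of this effect rests on few enzymes, so yours needs its own comparison.

Next, rebuild the profile with 0.1 M acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. Verify the final pH, draw one line per buffer, and treat disagreement at pH 9 as a buffer effect.

Then check what arrives with the dehydrogenase. If its stock contains phosphate, PIPES, HEPES or MOPS, exchange it or test that carryover in the dioxygenase assay at matched pH and ionic strength.

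If activity holds at 8.5, try both enzymes together and size from those rates. Choose two vessels if the narrow optimum persists in Tris and a second validated buffer.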